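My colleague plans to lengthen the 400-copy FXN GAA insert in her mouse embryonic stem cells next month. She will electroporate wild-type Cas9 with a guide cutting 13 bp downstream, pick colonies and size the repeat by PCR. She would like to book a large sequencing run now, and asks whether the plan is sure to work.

No, it is not certain, although she has chosen the right enzyme. In these cells, a break beside the tract lengthens it by around 100–240 copies in a few clones per hundred and leaves most as they were. Switching to D10A would give her no detectable gains. However, results vary from lab to lab, so she should verify the yield with her own line. She should keep wild-type Cas9, size about 96 clones, continue to about 300 if none is longer, and book the large run once she has confirmed expansions.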